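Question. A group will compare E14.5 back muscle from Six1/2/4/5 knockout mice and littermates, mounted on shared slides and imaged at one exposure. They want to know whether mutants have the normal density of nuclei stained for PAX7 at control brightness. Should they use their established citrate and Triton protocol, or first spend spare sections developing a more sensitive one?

Model answer. Cells are being recognised by a protein that the mutation may reduce, and dimmed cells can be mistaken for lost ones. Similarly, treated mouse neurons can lose a marker yet still take a genetic label, possibly because the labelling enzyme lingers, so discarding marker-negative cells hides affected neurons. In these knockouts, PAX7 is probably lower per cell, and finding the remaining progenitors takes 10 minutes of −20°C acetone and 10 minutes of air-drying before blocking.

However, this misleads only if the conclusion depends on telling faint cells from absent ones. The group is asking about nuclei of control brightness, and neither a faint cell nor an absent one qualifies. Recovering faint cells cannot change the answer. They should use the established protocol and report the density of normally bright nuclei.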